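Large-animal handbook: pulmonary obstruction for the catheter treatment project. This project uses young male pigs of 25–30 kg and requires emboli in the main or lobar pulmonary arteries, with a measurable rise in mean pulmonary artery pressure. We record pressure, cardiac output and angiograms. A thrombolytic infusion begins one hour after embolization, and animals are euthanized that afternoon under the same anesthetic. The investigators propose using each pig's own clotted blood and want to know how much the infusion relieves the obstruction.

Autologous clot disappoints when an obstruction has to last for weeks, because the pig dissolves it. That is when long silk strands are useful. Here the experiment ends within hours, and dissolving the embolus is the effect being measured. Fresh clot is the right material, and a thrombolytic could not dissolve silk. Proceed as proposed.

1. Draw blood before giving any heparin and let it clot in sterile tubing. Keep clotting time, temperature and dimensions constant, because they affect how readily it lyses.
2. Maintain anesthesia with steady inspired oxygen and normal carbon dioxide levels, since changes in either alter pulmonary vascular tone.
3. Place pulmonary and systemic arterial catheters, and zero the transducers at heart level. Record pressures, cardiac output and an angiogram so that each animal has its own baseline.
4. Deliver clot in small portions through a large venous sheath, pausing after each one. The unadapted right ventricle tolerates sudden loading poorly.
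5. Stop at the pressure target in the approved protocol, or earlier if systemic pressure or cardiac output deteriorates. Targets intended for chronic models are unsuitable for a single acute insult.
6. Repeat the measurements and angiogram at the end of the hour. This confirms where the clot lodged and supplies the pretreatment values.
7. Give the thrombolytic or vehicle by random allocation. Pressure can fall without treatment, so controls need the same observation time.
8. Measure at fixed intervals and inspect access sites for bleeding, because blood loss can also lower pressure. Read pressure alongside output, since a failing ventricle can mimic improvement.
9. Euthanize without recovery and examine the arteries for residual clot. Compare the changes between groups, and limit the conclusions to acute embolism.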